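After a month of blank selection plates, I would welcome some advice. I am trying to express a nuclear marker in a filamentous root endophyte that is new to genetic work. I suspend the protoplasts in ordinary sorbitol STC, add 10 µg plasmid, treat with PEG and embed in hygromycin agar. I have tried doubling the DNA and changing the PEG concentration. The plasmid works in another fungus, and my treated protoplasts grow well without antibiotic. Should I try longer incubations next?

Every attempt so far has shared the sorbitol, so test that first. Protoplasts can survive perfectly well in a sugar that gives almost no transformation, and adjusting DNA or PEG alone may never rescue it.

1. Remake your STC three ways, with 200 g/L of sorbitol, sucrose or mannitol, plus 50 mM each of CaCl₂ and Tris-HCl (pH 8.0). Gentle heat will get the mannitol dissolved, though it sits near its solubility limit.
2. Pair each with 20%, 40% and 60% PEG4000 made in the same STC. Add 1.10 M sucrose as well, to separate sugar identity from molarity.
3. Transform triplicate portions of a single protoplast preparation, leaving DNA, timing and agar unchanged.
4. Adopt the condition giving the most transformants, even if another sugar gives better growth without antibiotic. Check the marker by PCR and microscopy against the wild type after six transfers.

If your endophyte is an Ilyonectria, mannitol with 40% PEG is the likeliest winner. That expectation rests on little evidence and may not extend to other genera, so run the whole set.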